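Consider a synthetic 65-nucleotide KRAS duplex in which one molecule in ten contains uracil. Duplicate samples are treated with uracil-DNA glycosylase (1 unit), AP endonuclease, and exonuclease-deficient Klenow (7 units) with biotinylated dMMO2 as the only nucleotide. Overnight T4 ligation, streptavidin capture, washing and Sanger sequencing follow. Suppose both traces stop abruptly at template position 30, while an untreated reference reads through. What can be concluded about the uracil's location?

Let's follow a damaged strand. The glycosylase removes uracil, the endonuclease opens the backbone there, and Klenow adds biotinylated dMMO2 at that site. After ligation and capture, the sequencing polymerase meets a base for which it has no good partner and stalls. If position 30 were the wrong answer, what could our clean reference have missed?

We might first suspect the ninefold excess of undamaged DNA. It could slow the enzymes or survive washing, but these enzymes readily find lesions among normal bases, and biotin capture is strongly selective. More decisively, undamaged strands give read-through. Substantial carryover would leave strong peaks beyond position 30, and we see an abrupt stop instead.

Next, ligation might be incomplete, because AP endonuclease leaves a 5′ sugar phosphate that must be removed before sealing. Our untreated reference never tests that step. But the remaining nick would lie at the excised uracil, so any run-off there would mark essentially the same place. This could reduce recovery or change why the trace stops, without sending us to another site.

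Finally, could we have labelled an unrelated nick? It would have to occur at one position often enough to dominate the uracil-containing tenth of the sample in both preparations. Random damage would give scattered stops, and labelling of duplex ends wouldn't create an internal one. With no natural nucleotides supplied, Klenow also has little scope to carry the label away from the lesion.

We can therefore place the uracil at template position 30 on the marked strand, taking that as the first position not normally copied and allowing the usual one-base uncertainty in reading a terminal peak. Enrichment has revealed the minority's lesion site, although the traces no longer tell us its original abundance.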